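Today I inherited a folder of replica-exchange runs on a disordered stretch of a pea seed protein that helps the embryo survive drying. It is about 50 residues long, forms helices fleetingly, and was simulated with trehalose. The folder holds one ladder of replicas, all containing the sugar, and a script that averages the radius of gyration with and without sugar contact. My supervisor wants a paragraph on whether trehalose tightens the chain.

What will I compare against? The script treats contact-free frames as the protein alone, but those can be around 1 Å too expanded even in runs that look converged, possibly because compact shapes get captured. That could be my entire signal. I don't know the size or direction of the offset here, so I need to measure it.

My first job is a sugar-free (apo) run with the same force field, box and ladder, and similar length. Until it finishes, my paragraph must say that the effect is undetermined.

Then I'll take the unscaled replica, call heavy-atom contacts within 6 Å bound, and compute Rg(bound) − Rg(apo), adding blocking errors in quadrature. All frames against apo will give the net effect. If unbound minus apo rivals the script's gap, that gap isn't evidence of tightening.

I shouldn't stop at a flat mean, either. I'll map −RT ln P(Rg, Sα) for bound and apo, with Sα counting helical six-residue windows, then compare the compact helical populations and check that the answer survives moving both cutoffs.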